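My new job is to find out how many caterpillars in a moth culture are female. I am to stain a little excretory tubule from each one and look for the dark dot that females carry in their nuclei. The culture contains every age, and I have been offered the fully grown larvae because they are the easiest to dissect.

I should ask for third instars instead. The dot consists of W chromosome copies, but it does not always grow with the nucleus. In *Lobesia botrana* females it is clear in third instars, tiny or absent in large fifth-instar nuclei, and fragmented in adults. If my species behaves similarly, I would call females male despite perfect staining. I will read many nuclei per animal and accept absence as male only if independently sexed females of that stage reliably show the dot. Any fully grown larvae I must use will be sexed by their testes or ovaries.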